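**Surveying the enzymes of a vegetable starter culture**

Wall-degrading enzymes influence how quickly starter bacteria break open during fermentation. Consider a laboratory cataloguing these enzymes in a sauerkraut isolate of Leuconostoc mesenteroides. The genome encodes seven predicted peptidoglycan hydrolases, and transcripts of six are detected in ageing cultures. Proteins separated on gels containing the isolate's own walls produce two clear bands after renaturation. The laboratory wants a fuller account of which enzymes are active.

Normal walls favour strongly lytic enzymes. Clearing requires loss of material, and a densely cross-linked wall probably survives limited cutting. The most useful change is therefore to weaken the substrate within the same genetic background. Substituting an unrelated strain can lower sensitivity.

1. Obtain a poorly cross-linked derivative of the isolate. The model is Enterococcus faecalis lacking its three class A penicillin-binding proteins. For any untested mutant, confirm a higher ratio of monomers to oligomers by muropeptide analysis.
2. Harvest substrate cells in exponential phase, at an OD600 near 0.3, even when the enzymes come from old cultures. Wash and autoclave them.
3. Strip half with trichloroacetic acid and wash again. Always retain the unstripped half, because some hydrolases need wall polymers whereas others are hindered by them.
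4. Cast each preparation in its own resolving gel, starting at 0.2% weight/volume. Prepare parental cells identically for control gels.
5. Load extracts and about 20 µL of overnight supernatant from the isolate and any available hydrolase mutants.
6. After electrophoresis, renature at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Allow 72 hours for detection, or about 36 hours to compare intensities.
7. Stain with 1% methylene blue in 0.01% potassium hydroxide, and rinse to reveal clear zones.
8. Analyse the corresponding region of an ordinary gel by mass spectrometry. Delete and complement each candidate, since the most abundant protein need not be responsible.
9. Test the purified enzyme in solution on the isolate's native and stripped walls.

Support for weakened substrates is limited to one enterococcal enzyme, and the role of cross-linking is unproven. The parental controls show whether the change helps in Leuconostoc. Stripping effects known from suspensions may also differ in gels. Enzymes that refold badly or require partners can still escape detection, so the final count is a minimum.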